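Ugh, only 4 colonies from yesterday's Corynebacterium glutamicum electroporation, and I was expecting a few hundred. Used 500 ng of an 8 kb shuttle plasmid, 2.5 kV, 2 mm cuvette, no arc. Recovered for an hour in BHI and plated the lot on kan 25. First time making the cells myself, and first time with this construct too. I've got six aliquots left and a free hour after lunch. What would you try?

My first bet is the missing heat shock, assuming you went straight into recovery. C. glutamicum restricts DNA from E. coli, and six minutes at 46 °C just after the pulse largely gets around that.

After lunch, prewarm BHI with 0.5 M sorbitol (BHIS) to 46 °C and thaw three aliquots. Give one your construct, one a plasmid known to work, and one no DNA. Pulse as before, immediately transfer each into 1 mL or more of the warm medium, and hold at 46 °C for six minutes. Shake at 30 °C for one to two hours, then plate on BHIS with kanamycin at 15 µg/mL, which is gentler on recovering cells. The setup fits your hour, though you'll need to pop back to plate. Allow two to three days.

If only the known plasmid works, check your construct by digest and prepare it from a dam/dcm-negative strain. If both are poor, suspect the cells, especially if the time constant is much below 4.5 ms. Remake them in BHIS, harvesting in exponential phase and keeping every wash ice-cold, and add glycine and Tween 80 to the growth medium if they're still weak.

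Restreak and PCR those four colonies too. With late arrivals possible, keep the plate incubating, but you may already have your clone.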